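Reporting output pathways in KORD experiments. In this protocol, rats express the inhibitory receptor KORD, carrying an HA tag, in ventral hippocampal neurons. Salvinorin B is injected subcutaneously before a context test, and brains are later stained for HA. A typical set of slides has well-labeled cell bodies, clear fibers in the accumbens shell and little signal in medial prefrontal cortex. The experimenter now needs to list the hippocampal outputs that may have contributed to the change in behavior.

1. Record the HA stain as receptor distribution. HA is part of the receptor protein, so axons carrying little receptor may remain invisible even with amplification. Systemic salvinorin B reaches their cell bodies and can reduce their output anyway. Dropping prefrontal cortex from the list could make the experiment look more selective than it was.
2. Build the list from a free, cell-filling reporter. This is the step that matters most. If the vector includes IRES-mCitrine, stain for that separately translated protein, which allows comparison within each rat. Otherwise, use reporter-only animals matched for serotype, promoter, titer, volume, coordinates and expression time.
3. Verify that the two labels mark similar cell-body populations. Spread into neighboring entorhinal cortex, for example, would add projections from different neurons.
4. Compare matched target sections, keeping staining and imaging constant for each label. Include any additional territory revealed by the free reporter as potentially affected. Its presence shows that those outputs could have been inhibited, without showing that they were. If both maps favor the shell, preferential targeting is supported.
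5. Repeat this check for every construct. The evidence for underreporting is qualitative and concerns hM4Di-mCherry, so it cannot tell you whether, or by how much, HA-KORD misses axons.
6. To test shell-projecting neurons specifically, put a retrograde Cre vector in the shell and Cre-dependent KORD in the hippocampus, then repeat the context test. Selectivity then comes from the design, although collaterals of those neurons are still exposed.
7. Call the prefrontal output spared only after measuring its transmitter release with and without the ligand, since neither stain measures function.
8. When HA staining is all you have, leave the list open. State where receptor was detected, and add that inhibition at the cell bodies may also have reduced output to weakly labeled regions, including prefrontal cortex.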